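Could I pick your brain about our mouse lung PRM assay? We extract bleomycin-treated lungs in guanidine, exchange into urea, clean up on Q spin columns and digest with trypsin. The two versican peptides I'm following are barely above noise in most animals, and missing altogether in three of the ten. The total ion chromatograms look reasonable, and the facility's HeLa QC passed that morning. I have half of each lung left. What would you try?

My best bet is that versican's chondroitin sulfate chains are hindering digestion and peptide recovery. Desalt the Q eluate into 50 mM Tris, 50 mM sodium acetate, pH 8, add about 50 mU chondroitinase ABC for three hours at 37 °C, then reduce, alkylate and digest.

Before committing the remaining lungs, test one extract with and without enzyme, and check these too:

- Your peptides may be modified or isoform-specific. Add several from the shared G1 and G3 domains.
- Cleaved G1 fragments lacking chains can wash off early, so Q cleanup may weaken G1 peptides. This depends on cleavage in your lungs, so compare both domains in input and eluate.
- Versican may remain on the column. Dot blot the input, flow-through, washes, eluate and a 2 M NaCl strip, then adjust the salt.
- HeLa QC doesn't test your PRM windows, so confirm those with heavy peptides.

If recovery stays poor, or you want total extractable G1, replace Q cleanup with ethanol precipitation before chondroitinase.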